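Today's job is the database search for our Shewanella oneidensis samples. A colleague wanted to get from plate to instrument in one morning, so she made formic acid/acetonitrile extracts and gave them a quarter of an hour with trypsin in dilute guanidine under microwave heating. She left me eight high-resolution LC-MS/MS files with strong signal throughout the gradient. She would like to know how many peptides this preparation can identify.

The natural first move is to search with two missed cleavages and judge the digestion from the hits. That would be circular, because a peptide with four uncut sites could never appear among them. After such a short, hot digest, those long products could make up most of her sample.

I need a view that doesn't depend on identification. I'll convert all fragmented precursors to neutral mass with M = z × (m/z − 1.0073) and draw a histogram. Thorough digests fall mostly below 3,000 Da, so finding around half above that would point to incomplete cutting.

My starting search will permit five missed cleavages and roughly 6,000 Da, with length and charge ranges covering her precursors. That should give two to three times the default yield, whereas settling for three could cost a third of the attainable peptides.

Those expectations have limited support, so I'll search two files at each limit from two to five, fixing everything else and holding FDR at 1%. If counts keep climbing, I'll go higher. Once I've confirmed that the new hits contain extra uncut sites and score well clear of decoys, all eight files get the lowest limit near the plateau.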